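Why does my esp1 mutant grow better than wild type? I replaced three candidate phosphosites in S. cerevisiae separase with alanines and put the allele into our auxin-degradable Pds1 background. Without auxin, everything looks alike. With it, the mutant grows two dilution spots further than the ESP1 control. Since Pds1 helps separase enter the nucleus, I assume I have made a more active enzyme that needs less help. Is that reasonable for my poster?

You may have made a weaker one. Degrons leave some Pds1 behind, and partly depleted cells can suffer from unrestrained separase, so lowering its activity helps them. Reasoning from the knockout misleads here, as pds1Δ can be sick with alleles of either kind.

Find out which way your plates run. Give the ESP1 degron control either centromeric wild-type ESP1 or empty vector, and repeat the spotting. If the added copy hurts on auxin, label your mutant less active. If it helps or does nothing, you cannot use that rule.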